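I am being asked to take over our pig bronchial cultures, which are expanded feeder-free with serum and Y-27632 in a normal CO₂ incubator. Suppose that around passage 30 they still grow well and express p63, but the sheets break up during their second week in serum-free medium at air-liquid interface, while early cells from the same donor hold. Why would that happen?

Blaming the differentiation step would send me to the wrong stage. Long expansion at ambient oxygen can leave these cells unable to sustain differentiation, and neither low oxygen nor inhibitor afterwards repairs that. The mechanism is unknown. Cells grown in low oxygen may handle serum withdrawal better, or a poorly differentiating clone may take over by chance. I would return to early stocks now. For late passages, I will expand at 2% O₂ from isolation, then differentiate at ambient oxygen, retaining 10 µM Y-27632 throughout.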